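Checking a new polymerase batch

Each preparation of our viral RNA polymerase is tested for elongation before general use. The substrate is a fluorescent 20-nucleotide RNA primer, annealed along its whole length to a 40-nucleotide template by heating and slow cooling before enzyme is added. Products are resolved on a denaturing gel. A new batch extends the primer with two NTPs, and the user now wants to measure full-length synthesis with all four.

Extra pairing can be harmful when a primer must find a few bases at a template end held rigidly by the protein. There, pairing beyond the incoming nucleotide site may let an NTP outcompete the primer. Our substrate is a preannealed 20-base-pair duplex, so that concern does not apply. Keep the primer and follow the standard procedure.

1. Confirm that the duplex melts well above the assay temperature, because ordinary stability is the right design criterion here.
2. Anneal with a slight excess of template, so that nearly all labelled primer is paired.
3. Add enzyme and all four NTPs, then quench samples at intervals in formamide and EDTA. Several time points will reveal the linear range.
4. Include a no-enzyme lane and a trusted batch, which mark the starting material and expected activity.
5. Check product size against a ladder. It should equal the primer length plus the number of template bases remaining to be copied.
6. Divide full-length signal by total lane signal to correct for loading, and compare batches within the linear range.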